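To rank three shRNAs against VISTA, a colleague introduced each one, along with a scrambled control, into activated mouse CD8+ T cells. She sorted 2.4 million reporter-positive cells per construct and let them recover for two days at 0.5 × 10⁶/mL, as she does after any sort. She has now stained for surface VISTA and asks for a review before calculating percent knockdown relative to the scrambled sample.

The recovery step undermines this calculation. A day at less than about 3 × 10⁶/mL is enough for these cells to lose surface VISTA whichever hairpin they carry. Her scrambled sample may already resemble a knockout, leaving her to divide background by background. Activation would be a tempting explanation, but activated cells can express VISTA for more than two weeks.

She should repeat the recovery with each sample in no more than 0.8 mL, which is 2.4 million divided by 3 million per mL. That fills four 200 µL wells of a 96-well plate. Dense cultures retain the protein for at least 72 hours, covering her two days. She should recount live cells after sorting, adjust every construct to the same density and feed by swapping out some medium.

The scrambled cells must stain clearly above isotype before plating, a day later and at readout for any ranking to count. Since only one laboratory has defined the cutoff, she should also plate spare blasts across 0.5–5 × 10⁶/mL and adopt the lowest density that maintains staining and viability.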